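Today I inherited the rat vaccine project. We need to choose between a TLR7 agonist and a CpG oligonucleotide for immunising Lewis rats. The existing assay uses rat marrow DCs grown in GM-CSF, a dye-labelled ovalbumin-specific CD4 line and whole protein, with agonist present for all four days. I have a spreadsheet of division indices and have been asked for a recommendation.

I can't tell from these indices whether a low value means little stimulation or heavy suppression. Mouse GM-CSF DCs answer these agonists with both nitric oxide and PGE2. Rat cells may too, but I have to validate that.

Trying L-NMMA alone could mislead me, since PGE2 would keep division down. I'll start vehicle and both agonists, with and without antigen, in solvent, 40 μM L-NMMA, 10 μM indomethacin, and the pair. Those are mouse doses, so I'll adjust them against residual nitrite and PGE2. On day four I also need division, live counts and CD4 death.

Each response gets divided by antigen alone under matching inhibitors, because my baseline may climb. Strong recovery with the pair would support the same mechanism.

Even then, I won't automatically recommend the rescued winner. Lower mediators and gentler suppression in solvent might predict expansion better, though that is only a tentative association even in mice. I'll present both readings and request an immunisation check, taking day eleven as my starting point.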